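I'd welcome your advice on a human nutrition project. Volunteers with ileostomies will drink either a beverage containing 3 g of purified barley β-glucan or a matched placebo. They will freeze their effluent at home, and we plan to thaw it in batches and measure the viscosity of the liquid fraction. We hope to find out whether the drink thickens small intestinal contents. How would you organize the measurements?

I would start by measuring each sample both unheated and heated. The reason comes from pigs eating roughly 6% β-glucan from a crude barley extract. Their twice-thawed ileal supernatant is scarcely thicker than the control, but with both heated it is anywhere from several to nearly a hundred times thicker. That response isn't established for people, purified material or your dose, but it makes a negative result from thawing alone unsafe to accept.

Clarify the effluent for 10 minutes at 12,000 × g. Take a reading at 20°C and 129 s⁻¹, put the supernatant at 80°C for 10 minutes, then cool it and read it under the same conditions. Do this for placebo samples too, so that your heated comparison is like for like. Give both results in the paper.

Since your claim concerns the intestine, have a few volunteers provide effluent on site after each drink. Run both readings immediately on one portion, and again on a portion stored by the home routine. Use whichever stored reading matches the fresh, unheated result, and if neither does, move collection to the clinic.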